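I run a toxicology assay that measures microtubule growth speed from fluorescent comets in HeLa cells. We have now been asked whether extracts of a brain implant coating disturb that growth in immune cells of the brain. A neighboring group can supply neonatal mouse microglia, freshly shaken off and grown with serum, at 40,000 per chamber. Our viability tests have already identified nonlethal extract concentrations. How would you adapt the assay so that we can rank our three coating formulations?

Most people would try their HeLa plasmid transfection, then turn to mRNA or a week with a microglia-specific capsid. Plasmid transfection tends to work poorly in microglia, but your cells have a simpler option. Off-the-shelf AAV-DJ can label them within two days.

Buy it single-stranded, encoding a CBh-driven plus-tip peptide tagged with eGFP. Coat glass chambers with collagen IV and use DMEM supplemented with 10% FBS and 10 ng/mL CSF-1. Apply 5 × 10^4 genomes per cell, which for 40,000 cells means 4 µL at 5 × 10^11 genomes/mL. Time extract exposures around imaging 48 hours later, staying within four days of plating. Leave the low, even signal as it is, since it tracks well.

Published experience is limited and inconsistent, so qualify each lot at one-third, one and three times this dose, selecting the lowest with distinct comets. The vector should leave Nos2, Ptgs2 and Il1b at baseline. Test that alongside untreated and LPS chambers, and compare every coating with a virus-only control, because subtler vector effects remain possible.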